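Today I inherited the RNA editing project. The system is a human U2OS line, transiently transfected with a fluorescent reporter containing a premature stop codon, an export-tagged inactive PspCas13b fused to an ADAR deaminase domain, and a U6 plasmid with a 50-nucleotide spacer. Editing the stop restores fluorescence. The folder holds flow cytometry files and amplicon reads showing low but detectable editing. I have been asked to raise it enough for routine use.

An edited read appears when deaminase, guide and message meet in one compartment. My editor is sent to the cytoplasm, but U6 guides mostly remain in the nucleus, and the protein's export tag is not enough to bring them out. Low editing could simply reflect scarce cytoplasmic guide. Adding more editor would leave that unresolved, so I will first move the guide to a U1 cassette, which gets it capped and exported.

Working from the 5′ end, I need about 400 bp of human U1 promoter. Position +1 must be adenosine, since guanosine is weaker and a pyrimidine makes initiation wander. Next come the spacer and the direct repeat, in that order. I will shorten the spacer to 30 nucleotides while keeping the editing mismatch, as 50 tends to do worse in this cassette.

The guide replaces the whole snRNA body. Stem-loop 4 goes, and so does the Sm site, which would have my guide imported straight back. I do keep the native downstream stretch of about ten nucleotides, then the 3′ box to process the end. No terminator or polyadenylation signal is needed. A few extra 3′ nucleotides are normal and apparently harmless.

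The editor can stay as it is, once I have checked its map for nuclear localisation signals. For a fair test I need the same 30-nucleotide spacer under U6 as well, plus a non-targeting guide for each promoter. I will compare edited read fractions against those matched controls. If I check localisation by RNA FISH, the protein must be present, because free U1 guides appear to decay.

Something like a threefold gain is a reasonable hope for a reporter. That expectation rests on transient transfection of human lines, so I will measure it here and promise nothing about viral delivery or animals.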